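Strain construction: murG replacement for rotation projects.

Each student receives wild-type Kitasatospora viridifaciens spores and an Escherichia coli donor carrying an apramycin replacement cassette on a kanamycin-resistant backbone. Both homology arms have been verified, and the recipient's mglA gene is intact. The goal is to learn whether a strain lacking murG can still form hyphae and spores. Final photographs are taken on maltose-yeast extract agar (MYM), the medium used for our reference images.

1. Select on high-sucrose LPMA. MYM can yield no murG deletions even though established mutants sporulate normally on it.
2. Autoclave 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. Then add 25 mM magnesium chloride and 5% horse serum, which heat would spoil.
3. Mate at 30°C. After roughly 20 hours, overlay with 50 µg/mL apramycin to select recipients and nalidixic acid to stop the donor. Keep plates for two weeks to catch slow colonies.
4. Find apramycin-resistant, kanamycin-sensitive clones while still on LPMA, because murG disappears only at the second crossover.
5. Exclude intact murG by sensitive PCR, as one cell holds several chromosomes.
6. Transfer confirmed clones to MYM without delay, since extended osmotic stress favours wall-free variants. Photograph independent clones beside the parent at day seven.
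7. Include MYM selection and a dispensable gene deletion as controls. Support for this procedure is qualitative, and these plates distinguish a medium effect from failed delivery.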